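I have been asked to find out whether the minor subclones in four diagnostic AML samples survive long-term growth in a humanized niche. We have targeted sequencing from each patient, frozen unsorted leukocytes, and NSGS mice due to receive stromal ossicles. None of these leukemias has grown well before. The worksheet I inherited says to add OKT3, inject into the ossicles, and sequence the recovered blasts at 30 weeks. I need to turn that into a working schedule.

The most important thing I can do is change the injection to intravenous. I cannot compare clones without blasts, and these samples need months to produce them. With OKT3 as the sole safeguard, T cells deposited in an ossicle can multiply and bring on graft-versus-host disease first. Perhaps coated T cells are cleared more readily in the circulation, though that remains untested. I should lose little by switching, since intravenous AML settles in ossicles about as well, even in unirradiated mice.

I will give the ossicles 4–8 weeks to form and keep some mice without them to see what the niche adds. On the day, I will save input cells for DNA and incubate the rest with 1 µg OKT3 per million for 15–30 minutes. Without washing, I will inject 0.4–1.0 million into each of several mice per patient.

Besides regular weights and clinical checks, I need monthly blood stains for human CD45, CD3, CD33, CD34 and CD14. My engraftment threshold is 1% human CD45-positive cells carrying CD33, CD34 or CD14. If those carrying CD3 reach 1%, I will log T-cell expansion and watch that animal more closely.

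Around week 30, or sooner at a humane endpoint, I will process each ossicle apart from the mouse marrow, whatever the blood shows, because weak grafts live mostly in ossicles. Then I will sort blasts, confirm patient mutations, and compare variant allele frequencies with the input and across replicate mice. Sorting matters because T-cell DNA could dilute the variants and mimic clone loss.

If local injection becomes unavoidable, I will deplete T cells or purify blasts beforehand. Some samples may never take either way. The route advice rests on little evidence, and other groups' experience is mixed, so I will check T-cell control with one of these weak samples first. A fast-growing substitute could hold T cells down and mislead me.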